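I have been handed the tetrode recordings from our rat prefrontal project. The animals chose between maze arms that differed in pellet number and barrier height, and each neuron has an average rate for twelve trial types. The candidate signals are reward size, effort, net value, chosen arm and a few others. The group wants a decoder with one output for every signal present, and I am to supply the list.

A decoder needs a complete list, so the count is my main worry. I can match response clusters to variables by adjusted mutual information (AMI), but its maximum tends to be conservative. Net value correlates with reward size, and willingness to climb changes daily, so distinct clusters could merge. The chance correction can then make a real variable lower the score.

I will therefore fix the number of outputs by regression, admitting variables while each explains at least another 5% of responses.

To choose their identities, I will pool behaviourally similar sessions with matching trial types, centre and unit-normalise responses and candidates, and mirror the responses. Spherical k-means gives partition U, and assignment to the nearest signed candidate gives V. I will rank subsets within each size by AMI = (MI − E[MI]) / (max(H(U), H(V)) − E[MI]), where MI is mutual information, E[MI] its chance expectation and H entropy.

I know of no general correction factor, so I will simulate known signals with our correlations, noise and drift, and count those recovered. I also need category-free simulations to check that clusters exist at all.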